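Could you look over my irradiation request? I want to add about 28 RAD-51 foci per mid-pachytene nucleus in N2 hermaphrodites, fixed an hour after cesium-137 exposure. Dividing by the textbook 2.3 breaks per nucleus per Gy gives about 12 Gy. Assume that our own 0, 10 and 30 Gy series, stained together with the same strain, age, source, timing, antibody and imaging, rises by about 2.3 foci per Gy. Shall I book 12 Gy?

Yes, that dose is right for your setup. Dividing by the break yield causes trouble when it stands in for a focus yield that hasn't been measured. Wild-type mid-pachytene nuclei can gain only about 0.7 foci per Gy an hour after 10 to 30 Gy, which leaves the experimenter with a third of the intended increase. The yield varies from lab to lab, so a local dose series has the final say.

The series you describe is exactly that check. It matches your planned conditions, brackets your dose and gives 2.3 foci per Gy. You therefore need neither a correction nor another pilot.

Your expected gain is 12 × 2.3, or about 28 foci on top of the endogenous ones. The dose is also well under 30 Gy, so the foci should keep their usual preference for chromosome arms.

Keep the worms' age, the one-hour fixation and the counting rules the same as in your series, and describe the outcome as foci per nucleus, since that is what you are counting. Go ahead and book 12 Gy.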